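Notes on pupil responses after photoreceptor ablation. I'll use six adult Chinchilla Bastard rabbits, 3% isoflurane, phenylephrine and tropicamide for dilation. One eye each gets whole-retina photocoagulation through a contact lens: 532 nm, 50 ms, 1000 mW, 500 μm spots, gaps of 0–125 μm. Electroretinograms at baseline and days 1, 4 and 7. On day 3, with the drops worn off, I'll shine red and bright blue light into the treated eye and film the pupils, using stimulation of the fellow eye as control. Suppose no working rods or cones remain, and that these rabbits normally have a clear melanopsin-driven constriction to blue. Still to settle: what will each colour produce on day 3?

Without rods and cones, red should do nothing, while blue could still act through melanopsin ganglion cells. That requires those cells and their axons to survive, so I need to check where the heat goes.

Each pulse delivers 50 mJ over about 0.2 mm², or roughly 25 J/cm². In 50 ms, heat spreads roughly 150 μm from the pigment epithelium, and rabbit retina is only about 100–160 μm thick. If half the energy is absorbed in these pigmented eyes and warms a layer 0.3 mm deep, I get a rough rise of 100 °C, against the 30 °C or so needed for coagulation. Even allowing for optical losses and a cooler inner surface, I expect full-thickness burns. The gaps offer little refuge, because their centres lie within about 60 μm of a burn, and surviving cells must send axons through neighbouring lesions. Rabbit retina is also largely avascular, so coagulating the underlying choroid further threatens survivors.

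Could a still pupil instead reflect a damaged iris or ciliary nerves? That is possible after such heavy treatment, and the fellow-eye control won't settle it well, because rabbits have weak consensual responses. It will mainly show that the untreated eye's reflex works.

On day 3, I expect no constriction to red and little or none to blue, while the fellow eye constricts when lit directly. The likely cause is destruction of the melanopsin pathway along with the photoreceptors, which a flat electroretinogram cannot distinguish from selective loss. To retain the slow, sustained blue response, I would first titrate to much lower power and shorter pulses, confirming inner retinal survival by OCT and ganglion cell staining.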